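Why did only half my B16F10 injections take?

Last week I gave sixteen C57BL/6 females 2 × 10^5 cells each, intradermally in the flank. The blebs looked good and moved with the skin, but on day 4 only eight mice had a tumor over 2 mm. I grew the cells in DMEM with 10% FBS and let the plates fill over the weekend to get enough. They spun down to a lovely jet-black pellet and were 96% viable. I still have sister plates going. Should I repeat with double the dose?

Throw out the sister plates and start from a new vial. That jet-black pellet is your best clue, because the B16F10 cells you want spin down gray or even white. Left to fill a plate, they get dark and dendritic and make poorer tumors. Your 96% only tells you that their membranes were intact, and doubling the dose would just deliver more of the same cells.

Split the new thaw at 50–60% confluence, give it three to five passages, and never let it hit 80% (around 6 × 10^6 per 10 cm plate). Seed extra plates thinly before weekends. Check the tube whenever you spin, and start over if the pellet turns black, whatever the live count says.

Keep your dose and technique, using cells that are at least 95% viable and have spent under an hour on ice. More than nine mice in ten should then be past 2 mm on day 4. The color observation is from just one lab, so log shade against tumor size to see how much it matters in yours.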